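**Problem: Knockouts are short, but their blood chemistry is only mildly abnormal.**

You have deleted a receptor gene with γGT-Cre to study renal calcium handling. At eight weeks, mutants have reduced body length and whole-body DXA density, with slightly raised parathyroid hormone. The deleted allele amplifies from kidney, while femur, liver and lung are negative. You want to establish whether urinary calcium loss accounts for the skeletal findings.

**Run the excision PCR on the spine itself.** With γGT-Cre, the spine can be positive even though the femur is negative. Vertebrae come from somites and the cord from neural tube, whereas the femur comes from lateral plate mesoderm. Transient Cre activity in either of the first two lineages leaves lifelong deletion, whenever expression begins in the kidney.

Take lumbosacral spine from several mutants, including any misshapen ones. Separate bone from cord if you can, and include tail vertebrae. Run kidney cortex, long bone, intestine and endocrine organs in parallel. Check germline deletion with an ear punch, since a tail band could reflect local activity.

**Look for malformations.** Radiograph mutants and controls, even those that look normal, and check pups for curled tails from birth. Count tail defects, wedging and fusion by genotype. Focal congenital lesions point toward development, especially if they resemble known effects of losing your receptor in nerve or bone.

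**Act on what you find.**

- If the spine is positive, mark body length and whole-body density as potentially confounded. Deformity can shorten the trunk and bias projected density either way. Use a reporter in embryos and adults to find the cells, then ask whether they express the receptor.
- If the spine is negative and normally formed, a renal explanation becomes more credible.
- If no spine was saved, report which tissues you tested and say that axial deletion remains possible.

**Test the renal explanation directly.** Present limb length and density apart from axial and whole-body values. A deficit in undeleted femur with consistent mineral and hormone changes supports a systemic effect, which can accompany a local one. Then try an independent or adult-induced proximal tubule driver. Comparable calcium loss without the skeletal defect suggests an extrarenal or developmental cause.

This warning rests on one gene, and the causal link to deformity is unproven. Only your own samples can show whether it applies.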